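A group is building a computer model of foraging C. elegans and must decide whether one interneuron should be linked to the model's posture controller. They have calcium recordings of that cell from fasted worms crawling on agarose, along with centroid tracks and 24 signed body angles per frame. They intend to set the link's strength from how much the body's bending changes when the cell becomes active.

The right quantity follows from how a posture is produced. A crawling worm passes a regular wave along its body and adds other bends to steer. Its angle vector is therefore θ = u + r, undulation plus turning.

A travelling wave has the form A sin(ks − φ), where s is body position and φ is phase. This expands to A cos φ sin(ks) − A sin φ cos(ks), a weighted sum of two fixed shapes. To find their real counterparts, run principal component analysis on pooled wild-type postures that include travel and turns. Keep the first two components, the eigenworms e₁ and e₂, fixed for all animals. Then:

u = (θ·e₁)e₁ + (θ·e₂)e₂ and r = θ − u.

Summing across segments gives the amplitudes U = Σ|uᵢ| and T = Σ|rᵢ|.

Total bending is Σ|uᵢ + rᵢ|, which depends on both parts and generally differs from U + T. Worms tend to weaken one part as they strengthen the other, so the total can stay level through a real change in gait. The model would then wrongly receive a link of zero. Signed averages lose changes that favor neither side, and phase tests can lose those that favor no phase.

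Therefore, average U, T and the total separately around calcium peaks, even if whole-recording correlations are tiny. Begin with comparison windows of one to two seconds. Use only forward movement, because reversals and pauses can carry their own calcium signals.

Check that four eigenworms explain roughly 85% or more of the variance, that u forms travelling waves whose frequency follows speed, and that T grows with path curvature. Inspect high-T frames for tracking errors. Confirm effects across animals, against time-shifted traces, and with a calcium-insensitive fluorophore, since neural evidence for this masking is limited to one cell.

Opposite changes would support linking the cell to the balance between modes, although they cannot show whether it commands or senses that balance.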